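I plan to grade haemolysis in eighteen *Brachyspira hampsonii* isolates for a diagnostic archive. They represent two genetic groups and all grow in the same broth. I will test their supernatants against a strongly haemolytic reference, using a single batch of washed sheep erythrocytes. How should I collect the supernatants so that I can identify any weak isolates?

Variation between blood donors would be most people's worry, but your single batch removes it from the comparison.

What remains is that genetically distinct candidates may peak under different conditions, so a common setting can distort their order. In enzymatic mapping of open DNA, the temperature that gives the better promoter signal in unfixed nuclei gives the poorer one in fixed nuclei. A common harvest density might similarly suit one of your groups and make the other seem deficient.

In the related *B. hyodysenteriae*, an isolate weak on agar and at OD600 0.25 can be fully haemolytic near 0.55. That is unexplained, and only grounds for suspicion in your species. To check, use pilot growth curves to pick an early and a denser harvest, and match the reference at each. A density-dependent isolate should close the gap. Withhold the label "weak" until an isolate stays clearly low at both, especially if its closest relatives are strong.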